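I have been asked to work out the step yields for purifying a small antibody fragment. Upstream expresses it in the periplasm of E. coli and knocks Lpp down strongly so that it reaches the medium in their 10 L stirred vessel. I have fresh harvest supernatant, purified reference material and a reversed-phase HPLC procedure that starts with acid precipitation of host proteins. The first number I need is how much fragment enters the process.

My starting figure could be far too low. Such cultures shed outer membrane vesicles, and acid probably leaves enclosed product unextracted. Spiking reference material would only test free fragment.

I will heat unfiltered, unacidified supernatant in SDS buffer and quantify the intact Coomassie band on a Tricine gel against standards, within their linear range. Micrograms per microliter of original supernatant equals g/L, including material we may never recover.

The evidence comes from one fusion peptide, so my fragment may differ. I will use HPLC only if it agrees with the gel on real samples from across the run.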